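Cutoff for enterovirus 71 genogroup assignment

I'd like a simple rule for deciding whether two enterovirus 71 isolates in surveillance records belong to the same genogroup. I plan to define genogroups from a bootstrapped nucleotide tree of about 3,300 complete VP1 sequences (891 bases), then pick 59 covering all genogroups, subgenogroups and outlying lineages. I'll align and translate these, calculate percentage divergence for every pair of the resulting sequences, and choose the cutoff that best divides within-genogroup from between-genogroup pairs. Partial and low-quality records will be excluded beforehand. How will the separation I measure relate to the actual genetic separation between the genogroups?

The genogroups are defined from nucleotides, but translation means that the cutoff will be calculated from 297 amino acids. The two measures would give equivalent separation only if translation shrank within-genogroup and between-genogroup distances by roughly the same factor.

That is unlikely for VP1. The capsid protein is strongly constrained, and most differences accumulated between genogroups are synonymous. As rough figures, genogroups differ at 15–25% of nucleotides, while members of one genogroup usually differ by up to 12–14%. Between-genogroup protein divergence is only a few percent, perhaps 5–15 residues, with each residue worth 0.34 percentage points.

The loss does not cancel between the two classes of pairs. Synonymous changes record much of the ancestry, whereas the few tolerant or selected residues can change repeatedly in unrelated lineages. Two isolates of one genogroup can therefore differ at as many residues as two from different genogroups. Just a handful of such changes is enough to close the gap, and that much variation is expected. Excluding poor records cannot restore the discarded information.

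Selecting 59 diverse representatives also alters the mix of distances relative to routine surveillance, where near-identical isolates are common. This affects apparent error rates, but is a smaller concern and usefully tests the boundaries.

The measured separation will therefore substantially understate the actual genetic separation, probably giving overlapping distributions and a best cutoff that still misclassifies pairs. Translation can guide the alignment, but distances should be calculated on the corresponding 891 nucleotides. A cutoff near 15% is a reasonable starting expectation, to be checked against the remaining sequences, with borderline pairs and outlying lineages assigned by placement on the tree.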